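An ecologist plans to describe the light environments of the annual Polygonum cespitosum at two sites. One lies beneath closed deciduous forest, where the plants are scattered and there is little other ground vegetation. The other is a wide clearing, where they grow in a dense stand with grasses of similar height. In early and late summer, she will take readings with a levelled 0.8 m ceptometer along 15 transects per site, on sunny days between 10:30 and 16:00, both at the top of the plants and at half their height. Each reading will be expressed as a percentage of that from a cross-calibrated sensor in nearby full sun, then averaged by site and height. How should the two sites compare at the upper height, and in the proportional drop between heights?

Light at the top of the plants depends on what stands above them. A closed deciduous canopy, in leaf on both dates, intercepts most sunlight, whereas a wide clearing has almost nothing overhead. The drop to half height depends instead on the foliage between the two levels. Scattered forest plants provide very little, while a dense stand mixed with grasses provides a great deal.

Sunflecks and the changing sun angle could make individual readings misleading. However, the ceptometer averages along its length, there are 15 transects per site, and the reference sensor corrects for changes in incoming light. The remaining scatter might obscure the small vertical difference in the forest, but it is unlikely to reverse either contrast between sites.

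At the upper height, the clearing should therefore be far brighter, at roughly 90–100% of full sun against roughly 1–10% in the forest. The proportional drop should also be much greater in the clearing, perhaps a third to two thirds by half height, with little or no drop in the forest.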